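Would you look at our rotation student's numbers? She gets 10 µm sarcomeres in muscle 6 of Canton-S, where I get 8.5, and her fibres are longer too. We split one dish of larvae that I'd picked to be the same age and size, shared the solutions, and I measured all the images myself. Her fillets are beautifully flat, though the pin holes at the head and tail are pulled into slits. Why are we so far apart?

She is most likely stretching the fillets more than you when she pins them. Relaxed larval muscle lengthens with the body wall and is fixed at that length, so fibres and sarcomeres get longer together. The slits are the giveaway, because they show the cuticle tearing under tension.

You can check with the images you already have. Count sarcomeres from end to end in muscle 6 of the same segment. Stretch predicts the same number in both sets, with her fibres about 18% longer. If hers contain more sarcomeres, check that you're both identifying the same segment.

To bring you together, agree on a pinning rule. Let the larva relax in calcium-free saline, place the first pin, and set the second just far enough away to take up the slack, with the holes staying round. The side pins should open the body wall without pulling it lengthwise. For size-matched larvae, two marks on the dish make the spacing repeatable. Then try five larvae each and compare.

I wouldn't pool or rescale the existing sets, and your 8.5 also depends on how you pin. For real comparisons, have one person dissect all genotypes blind, or each take equal numbers of every genotype and include dissector in the analysis.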